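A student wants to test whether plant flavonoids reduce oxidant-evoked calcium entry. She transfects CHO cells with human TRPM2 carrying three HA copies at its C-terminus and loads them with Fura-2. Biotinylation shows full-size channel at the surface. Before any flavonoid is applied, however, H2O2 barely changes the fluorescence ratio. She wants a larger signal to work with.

**Should she transfect more DNA?**

No. The channel already reaches the membrane. A C-terminal triple HA tag nearly abolishes human TRPM2's H2O2 response and strongly reduces its ADP-ribose currents, so she would only make more impaired protein.

**What should she change?**

She should insert a stop codon immediately after the first HA copy. This largely restores function while retaining an epitope.

**When can flavonoid testing begin?**

She should first compare H2O2 responses in single-HA, untagged and mock-transfected cells. Evidence for the rescue is limited, so she needs to confirm it in CHO cells.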